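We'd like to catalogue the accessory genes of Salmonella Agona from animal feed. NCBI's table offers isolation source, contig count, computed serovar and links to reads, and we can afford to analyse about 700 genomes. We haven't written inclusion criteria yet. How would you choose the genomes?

One of those columns is an inference, made in a run you didn't control. Such results aren't always repeatable, and filtering on them can let in a whole related group.

In your catalogue, that group's genes would pass for Agona's and inflate its repertoire. I can't give a rate for Agona, but stored serovar calls can conflict with local ones about 5% of the time, chiefly towards one alternative. The cause hasn't been identified.

Use the table only for a shortlist, since even the same program may answer differently in your hands. Run SeqSero2 and SISTR on the assemblies and bettercallsal on the reads, and remove likely mixtures. Where a group gets another name, add references for that serovar, build a tree of the differing antigen gene, and cluster both cgMLST profiles and gene content. Exclude it if all these support the local calls. A cgMLST label of Agona shouldn't rescue it, as an antigenically distinct relative can receive that too. If only genome similarity separates a group, report the catalogue with and without it.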